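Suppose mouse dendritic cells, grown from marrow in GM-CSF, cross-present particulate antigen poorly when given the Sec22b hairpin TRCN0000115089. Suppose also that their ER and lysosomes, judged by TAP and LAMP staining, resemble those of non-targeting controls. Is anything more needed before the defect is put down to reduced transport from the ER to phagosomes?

Yes. Those controls miss this hairpin's near-complete removal of peripheral IRAP and syntaxin 6 staining, which marks storage endosomes. IRAP deficiency by itself hastens phagosome maturation and weakens cross-presentation. Whether it drives your defect remains open.

To check, label Sec22b alongside each marker in knockdown and control cells. Image with the same confocal settings, avoiding saturation, and graph each cell's marker signal against its remaining Sec22b. Preserved signals in well-depleted cells make this confound unlikely, but expect both to fall. Describe the result as a consequence of knockdown unless independent evidence implicates ER transport.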